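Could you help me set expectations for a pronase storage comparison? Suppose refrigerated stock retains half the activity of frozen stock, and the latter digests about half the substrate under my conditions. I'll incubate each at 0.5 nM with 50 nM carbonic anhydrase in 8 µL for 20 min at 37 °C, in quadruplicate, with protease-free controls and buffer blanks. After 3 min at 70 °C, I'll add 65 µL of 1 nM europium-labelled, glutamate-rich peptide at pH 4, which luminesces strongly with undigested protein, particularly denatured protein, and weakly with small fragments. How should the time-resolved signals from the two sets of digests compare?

The signal mainly reports surviving protein, so weaker protease should leave a brighter well. With roughly first-order digestion, frozen stock leaving 50% of the carbonic anhydrase implies that stock with half the activity leaves about 71%.

Pronase is itself protein and could bind the probe after heating. To mask digestion, however, it would have to rival the signal from roughly 25–35 nM remaining substrate. At 0.5 nM, with components of broadly similar size, it supplies only about 1–2% as much protein, and both sets contain the same amount. Its contribution should be negligible.

The heating step could do more than prepare protein for detection. Pronase is fairly heat tolerant, and unfolding makes carbonic anhydrase easier to cleave, so digestion may continue at 70 °C. Erasing the difference would require nearly exhausting the substrate in both sets, which for the refrigerated stock means roughly a fortyfold faster rate sustained for all three minutes. Halving the substrate in 20 minutes with 0.5 nM enzyme already implies an efficiency of roughly 10⁶ M⁻¹ s⁻¹, leaving little room for such acceleration, especially as some components inactivate. Any smaller burst would still favour the more active stock. The subsequent ninefold dilution into pH 4 solution should largely halt digestion.

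The plastic could also adsorb some of the roughly 12 ng of substrate or the much smaller amount of enzyme. Identical handling should give similar fractional losses, however, and the stated 50% digestion shows that enough enzyme remains available.

The refrigerated-stock digests should therefore give the higher time-resolved signal. After blank subtraction, rough expectations are 70% of the protease-free control for refrigerated stock and 50% for frozen stock, a ratio of about 1.4. The exact values depend on probe linearity and residual binding by large fragments, but that ordering should hold.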